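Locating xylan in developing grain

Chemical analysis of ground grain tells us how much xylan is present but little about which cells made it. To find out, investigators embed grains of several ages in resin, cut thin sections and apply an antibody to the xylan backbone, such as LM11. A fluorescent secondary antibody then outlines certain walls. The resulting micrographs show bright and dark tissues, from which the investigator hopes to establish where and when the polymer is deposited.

Such images arise from two things together: the presence of xylan and the exposure of its backbone. Side groups and surrounding polymers can exclude an antibody, and they vary from tissue to tissue. Removing just one obstacle can produce a sharp but misleading pattern.

Oat at the end of differentiation illustrates the difficulty. Stripping arabinose with arabinofuranosidase improves labeling, yet a band three to four cells deep remains nearly invisible beneath the aleurone. Sodium hydroxide reveals strong labeling in this band, probably by releasing acetyl groups that the enzyme leaves behind. An unlabeled region should therefore be interpreted only after alkali treatment.

In practice, the walls are first swollen for 30 minutes with 2 M urea and washed well in PBS. One section then receives NaOH, for which 0.1 M for 30–60 minutes at room temperature is a starting point. Time and concentration are adjusted to the mildest combination giving maximal labeling on undamaged, attached sections. Its neighbors receive arabinofuranosidase, buffer or, optionally, lichenase to remove mixed-linkage glucan. All are washed until neutral, typically three times for five minutes in PBS, and blocked for 30 minutes with 1% BSA in PBS. LM11 is applied in that blocker for at least one hour at room temperature and overnight at 4 °C, before washing and secondary detection.

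The alkali section supplies the map, while its neighbors, photographed identically and compared tissue by tissue, show the masking. Xylanase digestion and antibody preincubation with wheat arabinoxylan should each extinguish the unmasked signal. Poorly labeled maternal tissues, or chemically abundant xylan that scarcely labels, suggest that some remains hidden.

The supporting evidence is qualitative and confined to oat, so the comparison is repeated for every species and stage. Alkali also loosens walls and breaks ferulate esters, and added brightness establishes neither acetylation nor quantity. It must be omitted for ester-dependent epitopes, including methylesterified pectin and feruloylated xylan.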